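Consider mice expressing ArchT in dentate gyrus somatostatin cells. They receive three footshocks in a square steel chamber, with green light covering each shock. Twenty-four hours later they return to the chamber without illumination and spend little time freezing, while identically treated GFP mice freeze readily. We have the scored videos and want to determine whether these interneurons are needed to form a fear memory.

Start from what produces freezing: an association must be stored, and the test must reactivate it. Schematically, learned freezing = storage × access. A small product cannot identify which factor is small.

Silencing during shocks can change access. It disinhibits certain granule cells, probably favoring their recruitment, and natural cues may later miss them. To expose storage, we therefore silence again with the same fibers, wavelength and power.

Access might also require the chamber, yet natural recall there can mask an evoked rise. Hence we test both the steel chamber and a distinctly novel one, without shocks, counterbalancing order.

We need a baseline and a reversal, which gives two minutes off, three on and two off. For each mouse and chamber:

Δ = percent freezing during light − percent freezing during the first off period.

Light or silencing might itself stop movement, so Δ must exceed that of GFP controls, and ArchT mice shocked without light should show no rise.

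A reversible increase meeting these conditions in either chamber demonstrates stored fear. Uniformly poor recall, with silencing verified, only suggests impaired formation or consolidation. Because findings differ between laboratories, measure Δ yourself before assuming either outcome.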